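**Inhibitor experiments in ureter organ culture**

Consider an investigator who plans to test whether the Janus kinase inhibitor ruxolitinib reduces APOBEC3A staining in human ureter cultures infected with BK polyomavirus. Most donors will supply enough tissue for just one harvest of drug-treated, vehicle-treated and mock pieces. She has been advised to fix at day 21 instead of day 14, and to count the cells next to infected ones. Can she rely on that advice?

APOBEC3 appears in this tissue long after viral protein does. At day 14, large T antigen and VP1 are widespread while APOBEC3 is close to undetectable, leaving an inhibitor almost nothing to reduce. By day 21, staining is extensive around infected cells being extruded, and most stained cells carry no viral antigen. An early harvest, or a count confined to infected cells, could therefore make an effective drug look inactive.

The advice is sound, in that day 21 gives far more signal while infected cells are still plentiful. The date is approximate, however, and another day may prove better. Some organ cultures show no extrusion, and in cell cultures the timing of lysis differs by weeks or even months. The procedure therefore begins with a check.

1. Fix untreated infected and mock pieces from one donor at days 14 and 21, and stain them together with a positive control.
2. Confirm late infection by looking for nuclear inclusions, dissolving nuclei and VP1-positive cells leaving the surface.
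3. Adopt day 21 if APOBEC3 around extrusion sites is above both day 14 and mock. If viral protein is present with neither extrusion nor APOBEC3, try a later date first.
4. Fix each donor's drug, vehicle and mock pieces on the chosen day. Co-label for a viral antigen and APOBEC3A, using an antibody that distinguishes it from APOBEC3B.
5. Score infected cells and antigen-negative neighbours separately, comparing foci of similar stage across treatments.

The choice of antibody matters because, in differentiated urothelial cell cultures, interferon signalling through Janus kinases drives APOBEC3A induction but does not account for APOBEC3B. A shared signal could conceal a drug effect. Whether APOBEC3A shows that dependence in her tissue is what the experiment will test.

She should run the pilot and, if it passes, commit the remaining donors to day 21, with staining in antigen-negative neighbours as the main outcome.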